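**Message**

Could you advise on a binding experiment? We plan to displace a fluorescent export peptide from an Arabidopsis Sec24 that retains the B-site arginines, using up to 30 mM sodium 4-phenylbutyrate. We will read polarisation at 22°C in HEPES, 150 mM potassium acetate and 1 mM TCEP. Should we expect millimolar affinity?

**Reply**

Your ligand is weak and heavily outnumbered by a buffer component. Abundance can make up for poor affinity: a detergent added to keep a protein soluble can lower its melting point, probably by sticking to the unfolded form.

Your counterpart is acetate, which in other Sec24 proteins binds the arginines that recognise export-signal and drug carboxylates. I suspect that both peptide and drug would look weaker, misleadingly suggesting a species difference.

Use chloride instead: 20 mM HEPES at pH 7.2, 110 mM KCl and 2 mM MgCl2, plus your TCEP. Dialyse the protein into it and balance the titration with NaCl. Millimolar affinity is plausible but unproven for your protein. Repeat in acetate at matched ionic strength, where competition should raise the apparent Kd.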